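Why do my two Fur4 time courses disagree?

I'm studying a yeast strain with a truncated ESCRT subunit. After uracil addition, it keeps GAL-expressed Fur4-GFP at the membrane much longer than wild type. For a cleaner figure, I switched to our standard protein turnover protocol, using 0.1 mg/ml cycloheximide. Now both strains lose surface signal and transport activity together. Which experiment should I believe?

Probably both. Cycloheximide triggers Fur4 endocytosis but can also prevent its return to the membrane. Your pattern suggests that the mutant internalizes normally and recycles more, and that your cleaner protocol removed the recycling.

Test that directly, letting promoter shutoff do the chasing. Use 90 minutes of galactose, 20 of glucose and about 60 without carbon. Split the cells and restore glucose, including your usual drug dose in just one tube. Check fluorescence and uptake at 3, 10, 30 and 60 minutes, expressing uptake as a percentage of its pre-starvation level. Recovery confined to the drug-free tube confirms the block. Bring along vps37Δ as the positive control, since the effect is established only in that mutant.

Then replot your existing cycloheximide data as percent initial uptake versus time on semilog axes. A shallower mutant slope would indicate slower internalization, while equal slopes argue against all but a subtle defect.

Uracil and cycloheximide are different stimuli, so also verify that surface ubiquitination is intact and that the truncation doesn't aggravate the 5-fluorouracil sensitivity of vps37Δ.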